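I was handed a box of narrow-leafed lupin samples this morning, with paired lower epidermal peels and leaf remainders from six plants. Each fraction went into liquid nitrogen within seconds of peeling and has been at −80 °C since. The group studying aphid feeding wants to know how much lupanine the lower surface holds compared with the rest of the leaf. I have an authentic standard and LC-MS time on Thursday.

Lupin peels make me pause, because they lose nearly all their alkaloids over a few hours in medium. Someone who incubates them with a precursor can wrongly conclude that they are inactive. For that kind of job I would feed the label through the petiole of a whole leaf and peel at harvest.

These peels went straight into nitrogen, though. There was no incubation during which that loss could happen, and the group only wants to know what the tissue contains. Ordinary extraction and quantification will answer that, so here is my plan.

1. I will weigh each sample in a chilled, tared tube and grind it without letting it thaw.
2. I will extract all samples with the same ratio of solvent to tissue, including an internal standard, and carry a blank through the procedure.
3. I will run them in random order with a lupanine calibration series, following the protonated ion at m/z 249.196 and matching its retention time to the standard.
4. I will dilute anything above the calibration range. I will also spike an extract of each tissue type, since green tissue and peel may suppress the signal differently.
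5. I will divide the amount of lupanine by tissue mass, then calculate the ratio of peel concentration to remainder concentration for each plant.
6. I will report the individual ratios and their spread, treating the plant as the replicate.

The remainder still carries the upper epidermis and the veins, so I will call it "rest of leaf" in the table. I will also describe the values as content at sampling, since lupanine moves and its location does not establish where it was made. Content is what matters for an insect probing the leaf. The samples are suitable as they are, and I can keep Thursday's booking.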